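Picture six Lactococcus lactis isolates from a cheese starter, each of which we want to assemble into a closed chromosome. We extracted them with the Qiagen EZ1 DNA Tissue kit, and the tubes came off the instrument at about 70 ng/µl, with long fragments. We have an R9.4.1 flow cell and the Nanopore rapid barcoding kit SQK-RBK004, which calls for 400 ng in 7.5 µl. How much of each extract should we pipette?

Take 2 µl and add 5.5 µl of nuclease-free water. You probably calculated 5.7 µl, but elution buffer travels with the DNA, and more than 2 µl of EZ1 eluate reportedly inhibits library preparation, possibly through sodium azide. Yes, we now have only 140 ng. About 125 ng can still close a bacterial chromosome, so we accept the shortfall and skip cleanup. The evidence for this limit is thin, and you can check it by giving several eluate volumes and a bead-cleaned control their own barcodes.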